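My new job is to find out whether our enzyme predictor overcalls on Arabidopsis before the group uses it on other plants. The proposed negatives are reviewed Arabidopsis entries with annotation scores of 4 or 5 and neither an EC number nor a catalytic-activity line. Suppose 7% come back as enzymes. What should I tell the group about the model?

I couldn't yet say it is wrong 7% of the time. Annotation scores measure completeness and don't certify inactivity. Among microbial Swiss-Prot proteins filtered this way, only about three in five have a supported noncatalytic role, and some carry current evidence of catalysis. That pattern isn't established for plants, so I must examine the Arabidopsis records themselves.

Before opening individual predictions, I'll review current names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions, screening first for inhibitors, pseudoenzymes and noncatalytic subunits. Every negative then gets one of four grades: enzyme if catalysis is explicitly annotated, likely enzyme if it is strongly suggested, nonenzyme if another role is supported and nothing points to catalysis, or uncertain if the record is sparse or contradictory.

Next come counts and mean probabilities by grade, followed by the flagged fraction with the first two grades left out. If it falls materially, the 7% leans on doubtful labels. The group will get that comparison, with 7% described as the share flagged among proteins without enzyme annotation.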